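Picture a secretory granule open at the cell surface, its cargo held in place by the antibody meant to label it. Disrupt actin as well, and other granules fuse onto it far more often, probably because membrane retrieval stalls. You would blame the actin drug, although without the antibody it does little.

Now take bafilomycin, which stops the cell's recycling at the final step so that we can measure turnover. In fed cells it also turns up an initiating signal, probably through reactive oxygen. Use those cells as your baseline and you can underestimate starvation's effect. Each reagent has joined the process it was meant to observe.

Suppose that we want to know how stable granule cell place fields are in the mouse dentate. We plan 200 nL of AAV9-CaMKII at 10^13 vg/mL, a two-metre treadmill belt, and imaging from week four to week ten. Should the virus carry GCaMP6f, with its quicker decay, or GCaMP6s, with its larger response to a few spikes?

Notice that we too are putting a reagent into the working parts of every subject, leaving no undisturbed comparison. The indicator is our antibody or bafilomycin, and firing is the process it can join. Analogy won't tell you which sensor misbehaves. You have to know that GCaMP6s increases excitability here, so we might mistake a disturbed map for natural drift.

At such doses, slow indicators in granule cells can give mice generalized seizures, typically in weeks six to eight. With GCaMP6f that hardly ever happens, so choose it and let the small events go. It isn't proven harmless, so pilot dilutions in implanted mice for ten weeks, record video-EEG for 24–48 hours weekly, and take the lowest dose you can image.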